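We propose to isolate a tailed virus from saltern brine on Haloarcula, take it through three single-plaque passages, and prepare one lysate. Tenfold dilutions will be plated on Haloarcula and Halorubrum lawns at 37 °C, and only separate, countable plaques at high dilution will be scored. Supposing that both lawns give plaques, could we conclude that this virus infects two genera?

Most reviewers would ask whether antimicrobial proteins in the lysate could clear the lawns, but separate plaques at high dilution require something that replicates.

My concern is that the test is done on a preparation, while the conclusion is about one thing presumed to be in it. Whenever a preparation holds two agents that multiply, it shows the abilities of both, and a positive result doesn't say which was responsible. Here, one virus might grow only on Haloarcula while a companion grows on both hosts. The first could then be named, pictured and credited with crossing a generic boundary that it never crosses.

Among bacteriophages, three rounds of plaque purification can leave two unrelated phages in one stock, possibly because particles stick together or the host releases a prophage. For archaeal viruses this is a suspicion, but the host range should be assigned to the lysate until it is checked. Please sequence the lysate used for plating, assemble the reads de novo, and inspect every well-covered contig. Measure many intact particles by electron microscopy, looking for separate size groups. If two genomes and two clearly different tails appear, and tape measure genes can be identified, provisionally pair the longer gene with the longer tail. Then test plaques from both lawns by genome-specific PCR, with uninfected lawn as a control. Claim two genera only if the same genome accounts for the plaques on each.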